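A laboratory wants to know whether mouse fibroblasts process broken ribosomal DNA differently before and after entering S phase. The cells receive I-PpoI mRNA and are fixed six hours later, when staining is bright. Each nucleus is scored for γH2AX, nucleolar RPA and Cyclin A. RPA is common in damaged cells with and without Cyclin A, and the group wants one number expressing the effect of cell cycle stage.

The usual calculation subtracts one endpoint percentage from the other, which discards when each group became positive.

Let F(t) be RPA-positive damaged cells divided by all damaged cells at time t, with positivity thresholded on inactive nuclease. If foci last, F(t) accumulates every onset before t. Define

D(t) = F(t) in S/G2 − F(t) in G1.

Suppose S/G2 signal starts at time a and G1 signal at a later time b. Between a and b, D is large. After b, G1 catches up and D can approach zero, however long its delay. The informative sample therefore lies between a and b.

In human cells, a is under 2 hours and b is about 4. Recutting may make breaks persist until G1 cells resect them, although intrinsically slow resection would give similar curves.

Mouse timings may differ, so fix at 0, 1, 2, 4 and 6 hours. Report D at the earliest time with comparable γH2AX in both groups and S/G2 RPA above background. Confirm that CtIP depletion lowers the signal, and describe late G1 RPA separately.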